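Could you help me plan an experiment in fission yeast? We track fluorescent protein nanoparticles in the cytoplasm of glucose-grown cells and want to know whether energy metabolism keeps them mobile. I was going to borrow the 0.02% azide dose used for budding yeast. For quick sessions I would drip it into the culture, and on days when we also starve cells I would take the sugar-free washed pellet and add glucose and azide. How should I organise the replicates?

Organise them by delivery route, and do not pool your two kinds of session. In budding yeast, dripping azide into the culture slows mRNPs roughly twice as much as giving it after a sugar-free wash, possibly because the cytosol becomes more acidic. That may not transfer to your organism or particles, so check it first.

1. Split a growing culture. Dose one portion directly. Wash another five times without sugar and resuspend it in 2% glucose with the same 0.02% azide.
2. Keep untreated, starved and washed-then-refed portions at an identical medium pH.
3. At 30 minutes, record luciferase ATP, calibrated pHluorin readings and cell volume, because equal doses need not produce equal cell states.
4. Fit the slope K of the ensemble mean square displacement over ten lags, and calculate 1 − K(treated)/K(untreated).
5. Titrate sorbate to the measured cytosolic pH and NaCl to the measured volume, establishing the doses afresh and checking ATP.

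If either mimic gives similar slowing, energy loss is unnecessary as an explanation. Use a single route for all subsequent replicates.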